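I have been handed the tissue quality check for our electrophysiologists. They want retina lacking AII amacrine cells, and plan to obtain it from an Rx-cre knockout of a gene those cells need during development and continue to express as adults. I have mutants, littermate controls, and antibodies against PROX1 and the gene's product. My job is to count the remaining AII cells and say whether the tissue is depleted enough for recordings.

Rx-cre does not necessarily delete evenly: nasal retina can be fully recombined while the rest is a patchwork. Our routine dorsoventral sections would miss that nasal territory. If a quarter of the sampled lineage escaped, I would expect about a quarter of the AII cells to remain, and I might reject a line that offers perfectly useful tissue.

So I need to know where every field comes from. I will mark the eyes while they are still in place and keep left and right apart, since I need both facts to find nasal.

Next I will stain oriented wholemounts for the target protein and outline the deleted territory without looking at PROX1. Choosing places because they lack AII cells would be circular. The nasal bias has only been described qualitatively in one colony, so my map takes precedence. If deletion proves uniform, any matched plane will do.

For the counts, I will cut one eye nasotemporally and keep sections at or near the optic nerve head. My main comparison will be fully deleted nasal retina against control nasal retina at equal eccentricity. Temporal counts get their own column.

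I will flatten the other eye and count a central and a peripheral field in each quadrant, each about 0.045 mm². Mean density times retinal area gives the total, but that includes mosaic tissue, so I will keep the quadrant values.

PROX1 labels other cells too. I will score only bright nuclei bordering the inner plexiform layer and confirm depletion with a second AII marker. Then I will co-stain leftover AII cells for the target. Positive ones escaped Cre, while negative ones would mean deletion cannot clear them all.

Finally, I will check other cell types in every quadrant, because indirect losses need not track local deletion. My recommendation will specify which part of the retina to record from.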